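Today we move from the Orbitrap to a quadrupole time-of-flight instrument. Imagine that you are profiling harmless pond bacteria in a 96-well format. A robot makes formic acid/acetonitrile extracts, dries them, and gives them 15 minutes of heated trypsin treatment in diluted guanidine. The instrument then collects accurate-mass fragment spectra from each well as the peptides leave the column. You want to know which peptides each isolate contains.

Raise the missed-cleavage allowance to five, and open the mass ceiling to about 6,000 Da, with lengths and charges to suit. Hurried digestion leaves long peptides whichever analyzer weighs them. Allow only two, and you may lose over half your identifications without any warning in the results.

To see those peptides, take every fragmented ion, subtract 1.0073 from its m/z and multiply by its charge. Look for a crowd above 3,000 Da. Experience across instruments is limited, so step the allowance upward from two at a fixed 1% false discovery rate, and stop where counts flatten.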